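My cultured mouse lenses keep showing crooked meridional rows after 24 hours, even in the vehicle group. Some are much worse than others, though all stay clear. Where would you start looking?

I'd start with dissection. The meridional rows lie just under the zonular attachments, so tugging there can distort them without clouding the lens, and uneven handling would explain the variability.

The quickest test is to fix one lens immediately and culture its partner for 24 hours, using three or four mice. Also fix a couple inside opened eyes before removing them.

- If freshly dissected lenses are crooked but those fixed in the eye are straight, it's handling. Open the globe from the back, cut the zonules, leave stubborn ciliary tissue attached, and transfer with a wide-bore pipette.
- If only cultured lenses are crooked, suspect the conditions or delayed dissection injury. In serum-free medium, include about 1 ng/mL FGF2, since without it the young fibers' hexagonal bases deform and gain spikes and stress fibers. Even 5 ng/mL can compress the tips, so check your batch at 0, 0.5, 1 and 5 ng/mL against fresh lenses. Use warm, equilibrated medium near 300 mOsm, fill spare wells with water to limit evaporation, and keep DMSO at or below 0.1%. Include a group without vehicle.
- If everything is crooked, check mounting and then the mice. Tilt or compression can bend rows, so rotate the lens and inspect single optical sections. Disorder that persists may reflect age or strain, so compare young wild types.

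Should careful handling not solve it, try a 6 to 12 hour endpoint. Either way, note which lenses were difficult to remove and score the rows blind.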